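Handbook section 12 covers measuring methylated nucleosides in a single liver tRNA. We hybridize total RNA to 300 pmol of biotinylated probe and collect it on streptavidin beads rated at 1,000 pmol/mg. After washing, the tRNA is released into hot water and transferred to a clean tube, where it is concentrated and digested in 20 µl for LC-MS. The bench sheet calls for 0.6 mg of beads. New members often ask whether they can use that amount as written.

Yes, use 0.6 mg. Spare beads are a concern when the enzyme works directly on the pellet in a small volume, where they can cost most of the signal. Our tRNA leaves the beads before it meets any enzyme, so they cannot hinder digestion or hold back its products. A twofold capacity margin is reasonable here.

1. Hybridize the same mass of total RNA for every sample, because yield need not be proportional to input.
2. Capture with 0.6 mg of beads. Their 600 pmol capacity comfortably covers the probe.
3. Wash thoroughly, since stray RNAs would contribute their own nucleosides.
4. Elute in hot water and separate on the magnet while still hot, so that the tRNA does not reanneal.
5. Clear the eluate on the magnet again to keep stray beads out of the digest.
6. Concentrate, digest with nuclease and phosphatase, and add a fixed amount of internal standard to track instrument response.
7. Report each methylated nucleoside relative to an unmodified one, which corrects for differences in tRNA yield.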